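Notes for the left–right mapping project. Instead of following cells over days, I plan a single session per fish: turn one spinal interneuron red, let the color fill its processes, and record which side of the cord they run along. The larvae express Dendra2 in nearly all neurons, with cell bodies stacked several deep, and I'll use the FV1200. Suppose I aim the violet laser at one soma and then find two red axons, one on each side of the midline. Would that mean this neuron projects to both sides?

The natural first move is to focus on the soma, apply 405 nm light, and trace everything red. But that light can also convert cells above and below my target. Two red axons could belong to two neurons, even if the focal plane shows only one red soma. I can't read that picture as a bilateral projection.

What I need is primed conversion, in which blue light primes Dendra2 and red light converts it. In larval zebrafish cord it can mark one neuron with negligible signal in the neighbors, and our confocal needs no added filter. Here is my procedure.

First, I'll use the 60x NA 1.30 silicone objective and mount the target near the coverslip. With that lens, the converted zone 20 µm into gel is about 4 µm thick at half maximum, roughly a third of the 405 nm zone. It grows to about 8 µm at 50 µm deep, with some conversion beyond those widths. I shouldn't swap in an NA 1.05–1.25 lens, which would give a zone two to three times as thick.

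Second, I'll set 473 nm to 2–4 µW and 635 nm to 1–2 mW, measuring both at the sample.

Third, with both beams on together, I'll scan a circle 4–5 µm across on the soma, at 2 µs per pixel, for several seconds to a minute.

Fourth, since gel widths may not hold in tissue, I'll rehearse in a spare larva. I'll convert several cells each way at my working depth, to equal, unsaturated red brightness, and look for red neighbors in side views.

If both methods are clean, I keep 405 nm. If both spread, I try shallower cells before thinking about a filter. If only blue plus red is clean, I switch. I'll call a neuron bilateral only when both axons lead back to a lone red soma.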